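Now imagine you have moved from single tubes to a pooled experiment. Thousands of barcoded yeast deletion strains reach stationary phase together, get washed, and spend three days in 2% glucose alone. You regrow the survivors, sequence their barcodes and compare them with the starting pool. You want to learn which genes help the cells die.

Before you book the sequencer, reconsider the sugar. A deletion that improves survival hundreds of times at 10 mM can look ordinary at 2%, or 110 mM, although wild type dies equally in both. Deeper sequencing cannot recover rescue that never happened.

So titrate wild type by plating, at your pool's density, and find the smallest dose that kills maximally while leaving countable colonies. Run pools there and at 110 mM. Compare each barcode's log enrichment, relative to wild-type controls, between doses before you dismiss any gene.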